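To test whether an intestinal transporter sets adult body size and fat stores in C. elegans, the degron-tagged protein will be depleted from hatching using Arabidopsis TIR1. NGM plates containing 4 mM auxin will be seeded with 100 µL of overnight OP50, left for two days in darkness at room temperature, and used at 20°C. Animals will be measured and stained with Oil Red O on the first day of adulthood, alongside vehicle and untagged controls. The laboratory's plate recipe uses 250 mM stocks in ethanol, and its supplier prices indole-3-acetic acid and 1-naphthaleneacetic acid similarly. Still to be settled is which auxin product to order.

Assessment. Both indole-3-acetic acid and 1-naphthaleneacetic acid support degradation through Arabidopsis TIR1 at millimolar concentrations, and the intestine is readily exposed, so potency does little to separate them. Indole-3-acetic acid is more sensitive to light, but two days in darkness should leave ample compound from a starting concentration of 4 mM. Neither consideration settles the purchase.

The solvent matters more. Reaching 4 mM from a 250 mM stock puts 1.6 percent ethanol in the agar, roughly 270 mM before evaporation. Worms can metabolize ethanol and incorporate its carbon into lipid. Vehicle plates match this exposure, so it would not by itself create a false difference, but it shifts the nutritional background against which an intestinal transporter is judged. The free acid of naphthaleneacetic acid would still need solvent or neutralization, whereas its potassium salt dissolves directly in water.

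The food supply is the concern that vehicle plates cannot cover. A small volume of overnight OP50 must grow into a lawn on the plate, and 4 mM indole-3-acetic acid can inhibit that growth. Depleted animals could therefore spend their whole development on thinner lawns than their vehicle controls, and both body size and Oil Red O staining respond to food. Untagged animals on auxin would reveal a general effect, but would not correct for a transporter whose loss matters mainly when food is limited. The naphthalene salt is expected to be gentler on the lawn, although it is also an aromatic weak acid and cannot be assumed harmless at this dose.

The product to order is potassium 1-naphthaleneacetate, prepared as an aqueous stock, with the vehicle plates changed to match. As the single precaution, all plates should receive equal amounts of concentrated, pregrown OP50, sufficient to last into adulthood, so that feeding no longer depends on bacterial growth over auxin. Distortion under the original recipe is a plausible risk of unknown size, but confidence in this choice is high.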